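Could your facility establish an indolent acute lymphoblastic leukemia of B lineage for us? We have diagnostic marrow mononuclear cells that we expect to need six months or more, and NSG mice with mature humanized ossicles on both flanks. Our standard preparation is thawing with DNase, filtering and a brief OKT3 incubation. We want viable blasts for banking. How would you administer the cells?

We would choose the route together with your preparation, because it sends unwanted cells into the animal alive, carrying only a tag for disposal. Disposal probably works better from blood than from within a niche, though no one has shown that this is the mechanism.

Injecting the ossicles might therefore shelter the patient's T cells. With blasts this slow, graft-versus-host disease could arrive first and leave nothing to bank.

Our evidence comes from poorly engrafting acute myeloid leukemia, where OKT3 alone can fail after injection into ossicles or bone, while intravenous delivery usually controls T cells and fills ossicles about as well without irradiation. Even there, labs disagree, so for a lymphoid leukemia we would test a small cohort first.

We would give 1 µg OKT3 per million cells for 15–30 minutes, then inject 0.4–1.0 million intravenously, unwashed. Monthly bleeds would distinguish human CD19 from CD3, and should show T cells staying under 1%. We would also examine each ossicle before calling a mouse negative. Should you later need local delivery, we would purify the blasts beforehand.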